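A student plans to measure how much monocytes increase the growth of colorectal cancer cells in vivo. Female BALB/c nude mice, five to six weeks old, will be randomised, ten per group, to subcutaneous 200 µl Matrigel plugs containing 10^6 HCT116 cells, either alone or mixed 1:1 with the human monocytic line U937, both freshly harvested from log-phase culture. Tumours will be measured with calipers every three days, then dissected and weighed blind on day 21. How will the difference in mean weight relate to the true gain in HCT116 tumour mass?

I start with what goes into the plug and ask what it becomes by day 21. The HCT116 cells divide and form tumour. The U937 cells are meant to act as helpers, but unlike primary monocytes they are a malignant line that doubles roughly every day or two in culture, and nothing here arrests them. They can form tumours in immunodeficient mice, and Matrigel and neighbouring cancer cells should favour their survival.

Could the nude mouse's NK cells clear them, or could they differentiate and stop dividing? Some may, but I would not count on either. A million cells weigh roughly a milligram, so only seven or eight net doublings would add 100–250 mg, comparable to a plausible growth benefit. Dissection keeps that tissue, and neither calipers nor the balance can distinguish it from HCT116. Residual Matrigel matters much less because both groups receive it.

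I therefore expect the weight difference to overestimate the true HCT116 gain, possibly greatly, and it could be positive even if HCT116 growth is unchanged or reduced. I would measure HCT116 specifically, using a luciferase label or cytokeratin versus human CD45 staining scaled to tumour mass. A U937-only group would help, but cannot simply be subtracted because U937 may grow differently in the mixture.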